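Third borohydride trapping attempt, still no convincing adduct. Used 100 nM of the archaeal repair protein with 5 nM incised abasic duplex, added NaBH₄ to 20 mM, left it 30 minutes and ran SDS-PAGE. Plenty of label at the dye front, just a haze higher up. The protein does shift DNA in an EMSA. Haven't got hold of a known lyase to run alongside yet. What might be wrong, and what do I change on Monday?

My best bet is that the 5′-dRP is gone before the protein can attack it. Borohydride reduces the free aldehyde as well as the Schiff base, and dRP decays spontaneously, especially when hot. On Monday:

- Check the label. It must be on the dRP itself to stay with the protein after elimination; a 3′ label on the downstream strand reports trapping before elimination. An upstream 5′ label shows neither.
- Incise the DNA just before use, in HEPES rather than Tris.
- Dissolve NaBH₄ at the last moment and add it with the protein. Also try 50 mM NaBH₃CN, which largely spares the aldehyde.
- Titrate protein to 1 µM, including no-protein and no-reductant lanes.

Commercial Fpg would check the chemistry. If only that traps, assay dRP release on a urea gel, since binding doesn't establish lyase activity.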